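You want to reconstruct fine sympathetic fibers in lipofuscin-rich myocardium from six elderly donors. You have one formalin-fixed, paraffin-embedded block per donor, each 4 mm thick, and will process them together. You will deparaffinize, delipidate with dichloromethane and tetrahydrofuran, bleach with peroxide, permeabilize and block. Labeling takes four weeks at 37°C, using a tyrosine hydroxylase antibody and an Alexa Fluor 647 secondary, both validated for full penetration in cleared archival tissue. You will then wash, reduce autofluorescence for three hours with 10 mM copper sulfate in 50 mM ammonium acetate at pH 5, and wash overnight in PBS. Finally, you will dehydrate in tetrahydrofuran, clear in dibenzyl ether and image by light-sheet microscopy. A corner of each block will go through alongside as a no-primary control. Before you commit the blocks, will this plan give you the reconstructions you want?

The fibers I want are around a micrometer across, so they carry little label, and a modest loss of contrast could break a continuous axon into fragments. Penetration would usually be my main worry at 4 mm, but both antibodies are validated in cleared archival tissue and have four weeks to diffuse. The peroxide comes before labeling, so it cannot bleach the dye, and Alexa Fluor 647 generally tolerates dehydration and dibenzyl ether well.

The copper is different, because it arrives after the dye is in place, and the validation says nothing about it. Copper ions quench fluorescence without being selective for lipofuscin, though results differ between labs on whether treatment after labeling suppresses the specific signal. Ten millimolar for three hours is a substantial exposure, and I cannot assume that washing restores whatever signal is lost. The wash may even add a problem. Copper phosphate is very insoluble, so moving a thick, copper-soaked block into PBS could leave light-scattering deposits inside it, which the solvents would not remove.

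What would I see if either happened? Thick nerve bundles would probably survive while the finest branches faded, giving me a plausible picture of sparse innervation in an elderly heart. The no-primary corners would look reassuringly dark, since they have no specific signal to lose. All six donors would be affected together, and I would have no second blocks.

Leaving the copper out means accepting more lipofuscin, which does emit in the far red. However, it forms granules mostly beside myocyte nuclei and shines across several channels, whereas my fibers should be continuous and confined to one. That background is something I have a fair chance of separating afterward, while missing axons cannot be recovered.

I am not certain the copper would ruin the images, but I would not stake every block on it. I will omit it from the main blocks and record a shorter-wavelength channel to identify lipofuscin. I will also label two small adjacent offcuts and clear them with and without copper, adopting the treatment later only if fine fibers remain traceable.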